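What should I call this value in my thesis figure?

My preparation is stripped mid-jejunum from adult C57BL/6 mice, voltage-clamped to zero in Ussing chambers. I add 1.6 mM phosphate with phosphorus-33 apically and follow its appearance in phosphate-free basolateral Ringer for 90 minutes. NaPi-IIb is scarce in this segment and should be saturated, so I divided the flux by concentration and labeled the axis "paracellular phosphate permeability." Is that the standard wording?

Label it "apparent total permeability" for now. Saturation only stops a carrier from going faster, and even a scarce one may move more phosphate than diffusion does at 1.6 mM.

To justify "paracellular," repeat the clamped experiment on adjacent tissue with tracer and 1.6 mM phosphate basolaterally and none apically. Closely matching fluxes support your label. If absorption is greater, your value is inflated by the ratio of the two fluxes, so plot reverse flux divided by concentration instead. Even that runs high if the tissue secretes phosphate or has damaged edges.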